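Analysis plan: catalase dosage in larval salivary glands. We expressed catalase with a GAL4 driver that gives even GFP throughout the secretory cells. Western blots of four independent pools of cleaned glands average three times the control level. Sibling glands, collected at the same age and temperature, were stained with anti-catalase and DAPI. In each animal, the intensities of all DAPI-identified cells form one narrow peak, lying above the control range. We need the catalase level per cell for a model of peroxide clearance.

We will enter the bulk protein ratio, threefold, directly as the per-cell estimate. To obtain its uncertainty, we will normalize each band to total lane protein, confirm that the signals are within the linear range, and bootstrap the ratio of induced to control means over the independent pools.

A blot ratio misrepresents individual cells when the protein builds up in only some of them. That can happen under a driver with perfectly even GFP, and it leaves the responders well above the average while the others may remain at baseline. The reporter alone would therefore not have justified our choice. Here, however, catalase itself was stained under the conditions used for the blots, and cells were identified by DAPI, so any negative cells would have been counted. The whole population moved upward together.

The responding fraction is thus effectively one, and no correction or further staining is needed. We will run the clearance model for a single population at three times baseline, and repeat it at both ends of the confidence interval.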